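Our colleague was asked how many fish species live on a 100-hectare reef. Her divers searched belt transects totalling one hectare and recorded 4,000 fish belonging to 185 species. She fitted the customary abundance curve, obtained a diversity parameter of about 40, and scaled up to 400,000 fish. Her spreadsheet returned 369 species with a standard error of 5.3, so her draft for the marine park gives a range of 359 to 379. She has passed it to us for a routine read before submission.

Recompute the standard error from the observed counts and the two areas, because the draft's interval is about four times too narrow. Her 5.3 equals √(0.69α), the plateau of Fisher's variance for a logseries species count. Evaluated at reef size, that formula takes no account of the divers having searched only 1% of it. She should confirm that this is what the spreadsheet uses, then proceed as follows.

1. Start from s = 185 species, n = 4,000 fish, a = 1 hectare and A = 100 hectares.

2. Test the logseries fit with a chi-squared test. Singletons should be about twice as numerous as doubletons.

3. Solve s = α ln(1 + n/α), giving α ≈ 40.1. Set ω = aα/n ≈ 0.0100. Then S = α ln(1 + A/ω) ≈ 369, so her estimate stands.

4. Set U = S − s ≈ 184, x = a/(a + ω) ≈ 0.990 and X = A/(A + ω) ≈ 1. Calculate Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Chance variation in the number unseen contributes 184, and parameter uncertainty about 232. The standard error is about 20, and S ± 1.96 standard errors runs from roughly 330 to 410.

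5. Check by simulation. Draw observed richness from Binomial(S, p), with p = ln(1 + a/ω)/ln(1 + A/ω). Give each detected species an abundance k ≥ 1 with probability proportional to xᵏ/k, refit, and repeat. The spread should match the standard error, and about 95% of intervals should cover S. Nonparametric estimators give lower bounds and cannot serve as this check.

Even the wider range excludes model error. Schooling and other clumping are not modelled, and lognormal abundances could inflate the estimate by half or more. A good transect fit cannot establish the logseries across the reef, and field validation extends only to doubling the area. The draft should call the range conditional on the model.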